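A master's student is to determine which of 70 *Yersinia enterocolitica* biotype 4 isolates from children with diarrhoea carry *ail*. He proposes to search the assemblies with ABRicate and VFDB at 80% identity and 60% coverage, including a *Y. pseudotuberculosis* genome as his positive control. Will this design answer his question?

**Why does the control's species matter?** Experience shows that this screen finds *Y. pseudotuberculosis ail*, yet it misses the gene across whole collections of biotype 4 carriers while reporting other virulence genes.

**Which controls would justify trusting his negatives?** Independently confirmed carriers from his own *Y. enterocolitica* lineages must all test positive in the unchanged pipeline, and a non-carrier must test negative.

**What should he do without them?** He should annotate with Bakta and extract *ail*, which recovers the missed carriers.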